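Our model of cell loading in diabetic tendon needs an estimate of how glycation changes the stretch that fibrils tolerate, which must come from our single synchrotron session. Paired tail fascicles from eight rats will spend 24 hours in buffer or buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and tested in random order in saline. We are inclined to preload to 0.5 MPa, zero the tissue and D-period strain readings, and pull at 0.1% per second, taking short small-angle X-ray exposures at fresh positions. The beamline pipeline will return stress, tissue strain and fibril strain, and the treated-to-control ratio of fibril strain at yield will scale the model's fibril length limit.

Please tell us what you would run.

The model needs a limit on fibril length, but the pipeline reports strain from each fascicle's own starting point. A ratio of those strains transfers cleanly only if treated and control fibrils start at the same length. Methylglyoxal could alter molecular packing and shift the resting D-period, and zeroing would erase that shift. I cannot predict its size, but an illustrative 0.2 nm on 67 nm is 0.3%, which matters against yield strains of a few percent. A fibril that starts shorter and yields at the same length would appear to have a higher limit.

The preload itself is less troubling. With a modulus near a gigapascal, 0.5 MPa stretches fibrils by only about 0.05%. Short exposures at fresh positions limit radiation damage, saline prevents drying, and pairing with random order handles animal variation and drift. None of these needs changing.

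There is also a risk in equating fascicle yield with fibril tolerance. Controls may yield as fibrils slide past one another, whereas crosslinked fascicles may load their fibrils further and break with little distinct yield. The ratio could then compare different events. The diffraction patterns can help, because peak broadening suggests uneven deformation or damage, while a plateau in D-period with sharp peaks favors sliding.

I would run the planned treatment and loading rate, but save the calibrated patterns and absolute D-periods from preload through rupture, confirming on the first fascicle that the pipeline retains them. Compare paired D-periods at preload and yield, using peak shape to judge what yield represents. Then set the model's limit from the absolute yield D-period against a common control reference, entering any resting shift separately. If the starting periods agree, your ratio can scale the allowable extension, though it will describe strong artificial glycation and may overstate the diabetic effect.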